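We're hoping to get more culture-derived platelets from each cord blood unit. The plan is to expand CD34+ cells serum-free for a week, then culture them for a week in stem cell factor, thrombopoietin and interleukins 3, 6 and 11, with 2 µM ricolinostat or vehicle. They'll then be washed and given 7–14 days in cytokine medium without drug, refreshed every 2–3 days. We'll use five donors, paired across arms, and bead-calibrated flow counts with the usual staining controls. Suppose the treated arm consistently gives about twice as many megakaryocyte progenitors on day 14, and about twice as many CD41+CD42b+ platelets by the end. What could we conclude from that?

I'll start with what the cytometer counts, which is platelet-sized particles carrying CD41 and CD42b, converted to absolute numbers by the beads. Fragments of dying megakaryocytes can carry those markers too. To create a false doubling, though, the treated cultures would have to shed much more marker-positive debris a week or more after the drug was removed. Requiring CD42b helps, because damaged platelets tend to lose it, and a size gate excludes most microvesicles. Some debris will be counted in both arms, but I see little reason for it to explain the difference, especially when the rise matches an earlier rise in intact progenitors.

I also wonder about lingering HDAC6 inhibition, since interfering with that enzyme can hinder megakaryocyte maturation and proplatelet formation. Ricolinostat is a reversible inhibitor, however, and washing followed by repeated medium changes over 7–14 days should leave very little, with ample time for protein acetylation to reset. If the extra progenitors were unable to mature, I would expect more cells on day 14 followed by a flat or reduced platelet yield. If the drug did nothing useful, I would expect the paired counts to match at both stages. A doubling at both stages fits neither picture and suggests that any lasting impairment is small.

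I would conclude that ricolinostat during the second week roughly doubles the yield of phenotypically defined platelets per starting CD34+ cell, provided the counts account for any splitting or reseeding. The likeliest reason is that it produces about twice as many progenitors, each yielding about as many platelets as usual. That is the gain per cord blood unit you were hoping for. Whether those platelets work normally is a separate claim, for which I would next compare agonist-induced activation and aggregation between the arms.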